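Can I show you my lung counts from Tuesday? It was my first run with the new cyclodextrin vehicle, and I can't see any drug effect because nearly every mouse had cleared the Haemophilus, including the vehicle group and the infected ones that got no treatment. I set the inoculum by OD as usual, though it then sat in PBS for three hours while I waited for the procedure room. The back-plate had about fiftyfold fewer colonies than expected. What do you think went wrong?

Most likely the inoculum died during those three hours in PBS. Haemophilus survives poorly in plain buffer, and mice readily clear a dose fiftyfold too low. The untreated mice cleared it too, so the cyclodextrin isn't the explanation, and this run can't tell you whether the drug works.

The possibilities, in order, are:

1. The cells died while waiting. Prepare the suspension once the room is ready, and aim to dose within 30 minutes. Staggered starter cultures give you a fresh one if you're delayed.
2. The culture was already past its best. OD counts dead cells too, so harvest at mid-log from broth with fresh haemin and NAD.
3. The plates under-recovered. Poor chocolate agar would lower both the back-plate and lung counts, so compare it with a fresh batch.

Before using more mice, make a suspension as usual and plate it at 0, 1, 2 and 3 hours under Tuesday's conditions, on both agar batches. Falling counts confirm the hold, a low starting count points to the culture or dilutions, and a batch difference implicates the plates. Test broth or PBS with 0.1% gelatin alongside as a fallback for delays.

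On the repeat, back-plate before the first mouse and after the last, and take lungs from three mice when treatment starts to confirm the infection took.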